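An islet biologist would naturally assume that streptozotocin kills only insulin-producing cells, since it enters through their glucose transporter. Yet in cultured mouse islets, a dose modestly above the selective one kills nearly everything. Why the neighbouring cells die is unknown.

Similarly, MK-8722 switches on the energy sensor AMPK by binding it. At high doses it also impairs mitochondria, and the resulting stress trips the same sensor while cells still look healthy. Both agents earn their reputation for specificity within a limited range, beyond which injury contributes to the readout.

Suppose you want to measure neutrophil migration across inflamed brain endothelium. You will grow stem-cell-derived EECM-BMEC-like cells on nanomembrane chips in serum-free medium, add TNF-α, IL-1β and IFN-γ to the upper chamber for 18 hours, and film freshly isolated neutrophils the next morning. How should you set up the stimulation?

An overnight stimulus is being applied to cells whose tolerance you have not established, so harm could be scored as response.

| Part | Islets | AMPK | Chip |
|---|---|---|---|
| Intended effect | Selective killing | Direct activation | Neutrophil recruitment |
| Casualty | Other islet cells | Mitochondria | Endothelial sheet |
| Misreading | All death is selective | All signalling is direct | All migration reflects activation |

Holes offer free passage but may also erase chemokine gradients, so migration could err either way.

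The usable range has to be learned by testing. For unknown reasons, these monolayers suffer far below the customary 1 to 10 ng/ml: about 10 pg/ml of each cytokine activates them, 25 disrupts most barriers, and 50 to 100 removes cells. Those figures rest on one line, so pilot 0, 1, 10, 25, 50 and 100 pg/ml. Scan each live membrane, test dye permeability, and confirm that the adhesion molecule ICAM-1 rises. Expect to add your neutrophils to chips given about 10 pg/ml.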